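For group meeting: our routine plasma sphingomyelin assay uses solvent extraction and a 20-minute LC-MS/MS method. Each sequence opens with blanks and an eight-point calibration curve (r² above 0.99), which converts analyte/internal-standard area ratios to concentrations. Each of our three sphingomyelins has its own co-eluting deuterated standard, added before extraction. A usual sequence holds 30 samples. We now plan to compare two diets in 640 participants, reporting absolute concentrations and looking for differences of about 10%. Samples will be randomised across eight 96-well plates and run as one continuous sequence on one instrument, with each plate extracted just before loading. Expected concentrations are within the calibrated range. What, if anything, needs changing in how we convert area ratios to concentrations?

At 20 minutes per injection, 30 samples take 10 hours, whereas 640 take about 213 hours, or nearly nine days. Using only the opening curve therefore assumes that the relationship between area ratio and concentration holds about twenty times longer than usual. A high r² describes the initial fit and says nothing about that stability.

Source fouling and matrix suppression should affect each analyte and its co-eluting deuterated standard almost equally, so they largely cancel. Extraction losses also cancel because the standards are added beforehand, and the expected concentrations require no extrapolation.

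Changes affecting only one side of the ratio do not cancel. Analyte and standard are measured in different mass transitions, whose relative response can shift as the instrument drifts. The plates are also extracted on different days, during which the internal-standard solution could evaporate or need replacing. If it became 5% more concentrated, later samples would read about 5% low against the opening curve. Such drift is not certain, but ten-hour sequences cannot exclude it.

Randomisation spreads these errors across both diets, so they should mainly add noise to the 10% comparison. It cannot remove bias from the absolute concentrations, which are also being reported. Reinjecting the original calibrators would track the instrument but miss changes in spiking, so calibration needs to accompany each extraction. Eighty samples per plate leave 16 wells, enough for eight calibrators, two blanks and six quality controls.

The single opening curve should therefore be replaced with a fresh eight-point curve for each plate, extracted alongside its samples with the same internal-standard solution and used to convert that plate's ratios. Aliquots of one frozen plasma pool should be spaced through every plate, including its end, to check that each curve holds for its roughly 32-hour run and that the plates agree.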